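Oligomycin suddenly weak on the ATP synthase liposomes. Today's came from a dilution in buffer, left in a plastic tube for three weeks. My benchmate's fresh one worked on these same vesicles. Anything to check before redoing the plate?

Your old dilution is almost certainly the problem. Oligomycin is hydrophobic and poorly soluble in water, so over three weeks it can stick to the plastic, precipitate or degrade. Your benchmate's result shows that the vesicles are still sensitive, so discard that tube.

The one thing to check is your parent stock, unless your benchmate used the same one. Thaw it fully, make sure there are no crystals, and run a few wells comparing vehicle, a fresh dilution of yours and a fresh dilution of theirs. Include a dose near the usual IC50 as well as a saturating one, since a high dose can hide lost potency. If the two match, redo the plate. If only yours is weak, borrow theirs or dissolve new powder. If both are weak in your hands, compare preincubation times and vesicle amounts, because extra lipid soaks up the inhibitor.

For the repeat, make the dilution series in ethanol or DMSO and add it directly to the assay with prompt mixing. Keep solvent equal across wells at 1% or less, and allow about ten minutes with the vesicles before starting the reaction. Store the concentrated stock in small, tightly capped aliquots at −20 °C, and make any buffer dilutions just before use.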